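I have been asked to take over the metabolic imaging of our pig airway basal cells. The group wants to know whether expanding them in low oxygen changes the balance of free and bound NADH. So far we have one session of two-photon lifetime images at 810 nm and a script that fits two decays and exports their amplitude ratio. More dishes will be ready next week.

Basal cells make plenty of keratin, which shares NADH's emission band and pixels. At around 1.5 ns, it would enter our script as bound NADH without any misfit. Excitation at 780–810 nm makes this much worse, so my priority is switching to 720–750 nm.

I can't assume that settles it in airway cells. I'll tune from 725 to 810 nm, watching for lifetimes that approach 1.5 ns here but not in fibroblasts. I'll also blot for keratin at both oxygen levels. Even then, I'll call the exported ratio apparent.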